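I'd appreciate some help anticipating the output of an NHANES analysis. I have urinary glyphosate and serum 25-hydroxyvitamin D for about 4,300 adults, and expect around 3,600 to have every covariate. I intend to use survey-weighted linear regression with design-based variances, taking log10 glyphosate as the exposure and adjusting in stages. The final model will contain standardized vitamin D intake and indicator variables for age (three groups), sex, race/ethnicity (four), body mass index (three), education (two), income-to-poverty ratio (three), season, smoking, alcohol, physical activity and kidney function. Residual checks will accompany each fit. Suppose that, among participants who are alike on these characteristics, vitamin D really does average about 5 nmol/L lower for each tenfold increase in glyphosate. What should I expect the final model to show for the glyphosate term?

Let's follow the two molecules to the assay. Absorbed glyphosate is barely metabolised, reaches the bladder within hours, and is diluted by whatever water the person has drunk. It then stays stable in frozen urine. Meanwhile, 25-hydroxyvitamin D circulates on its binding protein for weeks and also tolerates freezing well. Both arrive intact, but they describe different time windows.

Could that mismatch flatten our slope? If the supposed 5 nmol/L referred to long-term exposure, a single spot sample could plausibly halve it. Here, though, we have stipulated the difference for the glyphosate variable being analysed, so its daily fluctuation is already included. The same goes for urine dilution. Adding creatinine would be a sensible sensitivity analysis, but it would estimate a slightly different association.

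We also lose about 700 people to missing covariates. To shift the slope much, that 16% would need a markedly different relationship between glyphosate and vitamin D after adjustment, and nothing here suggests one.

For precision, we can assume a residual vitamin D standard deviation of roughly 25 nmol/L and an adjusted log10 glyphosate standard deviation of roughly 0.4. Dividing 25 by 0.4 times the square root of 3,600 gives about 1, which weighting and clustering might raise to 1.5.

We should therefore expect a coefficient near −5 nmol/L per log10 unit, equivalent to −1.5 per doubling. A typical 95% interval would run from roughly −8 to −2, so it will probably exclude zero. That recovers the adjusted association without establishing that glyphosate causes it.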